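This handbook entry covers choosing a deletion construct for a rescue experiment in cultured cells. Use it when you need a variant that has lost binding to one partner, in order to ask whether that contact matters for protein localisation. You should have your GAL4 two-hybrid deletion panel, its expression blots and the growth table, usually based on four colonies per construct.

A hastily chosen "nonbinding" variant may still bind, making the rescue misleading. True partners can activate reporters in just 5–20% of colonies.

1. Patch 100 colonies individually per candidate, because small samples miss responders and pools conceal their frequency.
2. Include the intact protein, since nobody knows how many pairs behave this way.
3. Test both empty-vector controls equally to measure background.
4. Score responders over viable colonies, and reject candidates that exceed background across independent transformations, since they evidently still interact.
5. Advance candidates scoring zero, remembering that fractions below roughly 3% remain possible.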